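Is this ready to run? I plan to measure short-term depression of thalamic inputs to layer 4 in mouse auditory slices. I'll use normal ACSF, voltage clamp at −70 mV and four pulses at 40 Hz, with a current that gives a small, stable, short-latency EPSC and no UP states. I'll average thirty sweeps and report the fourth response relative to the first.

Whenever an input is kept low, I ask whether the readout has a threshold to cross, because a working system can then appear dead. The membrane-linking complex CORVET, for instance, can seem inactive when given only the small amount of signalling lipid customary for its relative HOPS. In your preparation, that danger arises when counting cells that spike directly. They often appear to need more current than UP states do, so those maps call for strong stimulation with high divalents to quiet the network.

Your recorded cell never has to reach spike threshold, however. Voltage clamp registers synaptic currents far too small to fire it, and you are taking a ratio of visible responses without scoring silent cells as unconnected. Go ahead with your low current and normal ACSF.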